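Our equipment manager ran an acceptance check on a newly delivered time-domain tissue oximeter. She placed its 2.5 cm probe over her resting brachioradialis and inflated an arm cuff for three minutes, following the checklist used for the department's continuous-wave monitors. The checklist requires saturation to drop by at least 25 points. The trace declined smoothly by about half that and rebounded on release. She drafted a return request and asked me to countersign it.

Different oximeters can report very different desaturation rates from the same muscle, so a pass mark written for one cannot be assumed to fit another. I would hold the request.

A clinical continuous-wave monitor may fall around 11 points per minute and clear this checklist easily. For time-domain readings on a lean forearm at this spacing, the working expectation is about 4. Multiplying by three minutes gives a 12-point drop, from around 70% to 58%, which is close to what she saw. The ability to sense deeper is no reason to demand a steeper trace, and a limit calculated from muscle oxygen consumption could be equally misleading.

She should repeat the check, confirm that her finger pulse vanishes, and record the fat thickness under the probe. She should then fit the first minute and compare it with values for a similar instrument, spacing and muscle, where 3 to 5 points per minute is typical.

That range is too thinly supported to serve as a pass mark, so she should request model-specific traces and test a few volunteers. Disagreement with our older monitors cannot show which device is accurate.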